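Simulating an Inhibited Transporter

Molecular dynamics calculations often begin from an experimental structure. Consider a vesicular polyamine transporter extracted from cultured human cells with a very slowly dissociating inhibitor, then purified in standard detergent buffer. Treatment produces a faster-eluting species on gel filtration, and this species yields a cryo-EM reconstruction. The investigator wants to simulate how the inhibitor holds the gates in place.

The starting structure must actually contain inhibitor. Even reputedly permanent, gradient-stimulated binders can be absent after drug-free purification, yet bind purified protein without any gradient. Therefore, incubate the final material with 100 µM inhibitor, in molar excess, for two hours on ice. Faster elution demonstrates neither occupancy nor self-association, since a recruited host complex also causes it; identify the components by mass spectrometry. Support for this practice is limited and differs among laboratories, so compare maps with and without the final incubation before simulating.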